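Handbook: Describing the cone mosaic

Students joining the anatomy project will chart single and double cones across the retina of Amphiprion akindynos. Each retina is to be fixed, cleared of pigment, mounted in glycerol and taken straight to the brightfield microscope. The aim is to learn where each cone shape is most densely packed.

1. Check the tissue's history. Low, variable densities are a concern when cones are counted by in situ hybridization signal. These retinas are never hybridized, so ordinary counting applies.

2. Lay a grid with a random start over the wholemount, so that every region is sampled fairly.

3. Tally single cones and double cone pairs separately, excluding those touching two designated frame edges to avoid overcounting.

4. Divide each tally by frame area to make sites comparable, and use those densities directly for the maps.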